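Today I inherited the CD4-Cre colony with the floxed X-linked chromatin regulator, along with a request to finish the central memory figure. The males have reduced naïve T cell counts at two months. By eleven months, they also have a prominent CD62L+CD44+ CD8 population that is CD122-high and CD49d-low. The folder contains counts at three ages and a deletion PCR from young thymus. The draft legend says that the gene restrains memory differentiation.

I can't keep that legend without knowing the genotype of those cells. A shrinking naïve pool gives the few cells that missed Cre room to expand, and they could acquire exactly these markers. Young thymus DNA cannot tell me what fills an old spleen.

I'll sort naïve, CD62L−CD44+, and CD62L+CD44+ cells from young and old males and amplify the floxed and deleted alleles. CD4 cells go in alongside CD8 cells, since an unremarkable CD44 profile can hide replacement.

Mixed bands will need qPCR of the floxed exon, normalized to an unaffected locus and Cre-negative floxed male cells. Males have one copy, so r = 2^(−ΔΔCt) directly gives the undeleted cell fraction. I'll multiply each count by 1 − r to count mutants.

If the population keeps the gene, the figure becomes one about mutant loss and escapee outgrowth. I'd then test survival and division separately in young, deleted cells. If it is fully deleted, differentiation and homeostatic expansion both stay open. Meanwhile, my legend will just say "CD62L+CD44+ CD8 cells."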